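Dear colleague,

Seeing normal antagonist binding, a hasty reader would declare a tagged adenosine receptor healthy. Yet a large tag on its cytoplasmic tail makes agonists much less potent, probably by impeding the G protein that relays their signal.

Similarly, peptide fibers can look more or less mixed depending on which component carries which dye, probably because dyes change how the components pack. In each case, something added for convenience joins the interactions under study. That brings me to your proposal.

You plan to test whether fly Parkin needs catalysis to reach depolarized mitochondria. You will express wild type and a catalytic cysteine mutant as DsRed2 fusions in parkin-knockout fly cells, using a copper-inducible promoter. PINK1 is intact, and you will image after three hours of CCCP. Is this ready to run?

Not quite, since a single label underlies the whole comparison and could contribute contacts, as the dyes probably do. DsRed2 forms tetramers, and normal wild-type behaviour would clear it no better than binding clears the receptor's tag.

Self-associating tags, even dimeric GST, let dead human Parkin accumulate without the ubiquitination feedback it otherwise needs. They probably group several molecules on each scarce phospho-ubiquitin. I suspect that your mutant could likewise make catalysis look unnecessary, though that needs checking in flies.

Make both proteins with monomeric GFP too, and score over 100 cells per condition in three experiments, including vehicle. If only the DsRed2 mutant accumulates, suspect rescue by the tag, and draw your conclusion from the monomeric pair.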